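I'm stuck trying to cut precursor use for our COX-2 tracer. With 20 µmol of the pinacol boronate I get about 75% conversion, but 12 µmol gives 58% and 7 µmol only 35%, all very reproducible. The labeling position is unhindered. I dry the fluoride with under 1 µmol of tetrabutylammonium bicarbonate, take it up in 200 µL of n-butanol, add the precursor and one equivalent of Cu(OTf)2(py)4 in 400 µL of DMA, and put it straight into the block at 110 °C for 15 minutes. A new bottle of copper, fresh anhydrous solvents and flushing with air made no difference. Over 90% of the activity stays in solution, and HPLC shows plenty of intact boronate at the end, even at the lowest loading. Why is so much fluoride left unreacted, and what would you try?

I'd change the order of addition first. Stir the fluoride in butanol with 7 µmol of copper in 100 µL of DMA for 5 minutes at room temperature, then add 7 µmol of boronate in 300 µL and heat as usual. This can roughly double conversion at low loading, possibly because a copper fluoride complex forms first and eases transmetalation. The gain may vary with substrate, so run duplicates against your current order.

You may also be losing rate through dilution, since at fixed volume you're lowering both boronate and copper concentrations. If you're still short, keep the pre-stir and run 7 µmol of each in 70 µL of butanol and 140 µL of DMA, restoring your original 33 mM. Use a small conical vial, rinse the dried fluoride down carefully, and cut the bicarbonate proportionally if elution allows.

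Alongside it, try 7 µmol of boronate with 20 µmol of copper in the usual 600 µL. If conversion recovers, copper was limiting and you can keep the convenient volume, with more copper to remove.

Sample both at 5, 15 and 30 minutes. If conversion keeps climbing faster than decay (9% per 15 minutes), heat longer. An early plateau suggests copper deactivation, so add a second portion.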